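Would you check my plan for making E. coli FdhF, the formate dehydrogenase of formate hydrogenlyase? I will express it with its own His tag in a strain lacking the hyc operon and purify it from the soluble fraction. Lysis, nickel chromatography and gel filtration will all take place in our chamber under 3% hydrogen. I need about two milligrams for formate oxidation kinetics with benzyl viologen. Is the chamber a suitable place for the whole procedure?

Yes, it is. FdhF goes missing under hydrogen when you pull on a tagged Hyc complex and rely on FdhF to come along. That is the case in which you would purify in air to keep some attached. Your tag is on FdhF itself, and your strain has no Hyc complex for it to fall off, so recovery does not depend on that contact. Air would only expose a sensitive enzyme to oxygen. Degas and equilibrate your buffers, check purity and formate oxidation as usual, and do the whole preparation in the chamber.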